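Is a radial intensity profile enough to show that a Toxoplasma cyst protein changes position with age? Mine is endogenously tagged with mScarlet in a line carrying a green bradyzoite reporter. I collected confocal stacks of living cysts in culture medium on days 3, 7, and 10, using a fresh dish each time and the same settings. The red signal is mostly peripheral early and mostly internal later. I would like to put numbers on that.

Yes, ordinary profiling suits these data. An apparent inward shift is suspect when fixed cysts have been stained in detergent, because mature cysts can lose peripheral membrane proteins under conditions that young ones tolerate. Your cysts were alive in medium, so there was no detergent to extract anything, and you have no permeabilization treatments to compare.

Find cysts by transmitted light and confirm them with the green reporter. Outline each at its widest plane without using the red channel, then measure mean red intensity in concentric one-pixel layers. Subtract background and scale each profile to its maximum. Express depth as a fraction of the radius so that cysts of different sizes can be compared. Also report the fraction with a peripheral rim at each age, using independent cultures as replicates.

Keep the unscaled intensities, since they distinguish a fading rim from a brightening interior. A consistent shift supports a change in the tagged protein's distribution, although snapshots cannot show whether existing molecules traveled inward or new ones accumulated there.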